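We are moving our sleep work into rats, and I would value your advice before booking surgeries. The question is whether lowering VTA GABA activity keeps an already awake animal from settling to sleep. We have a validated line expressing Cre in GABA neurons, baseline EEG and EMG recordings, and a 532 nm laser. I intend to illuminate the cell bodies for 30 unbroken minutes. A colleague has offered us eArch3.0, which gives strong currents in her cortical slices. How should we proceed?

Firing under prolonged light reflects how the cell and its circuit respond to sustained ion pumping, which a cortical slice current may not predict. In mouse VTA GABA neurons, eArch3.0 can lose its grip within a minute, whereas eNpHR3.0 can hold for half an hour. With Arch, your rats might fall asleep normally because inhibition had ended early.

I would therefore begin with eNpHR3.0. Even in mice the support is modest and laboratories report mixed outcomes, so rats need their own validation before you commit a cohort.

Inject Cre-dependent AAV5-eNpHR3.0 bilaterally. The mouse volume is about 0.5 µL per site, so check coverage in the larger rat VTA. Allow at least four weeks. Start at about 10 mW of continuous 532 nm light through 200 µm, 0.22 NA fibers, matching power and duration in fluorophore-only animals. Less light means less heat, but adopt it only if suppression endures.

Fit pilot rats with optrodes and find responsive units using one-second flashes with ten-second gaps. A unit qualifies when its decrease surpasses 95% of those generated by shuffling lit and dark bins. Qualifying does not show that it will stay inhibited.

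Spend most of your effort on the full 30-minute exposure. Express each bin as 100 × illuminated firing / unilluminated firing, with bins of a few seconds for the opening minute and a minute or so thereafter. Compare waking with similar waking, under equal stress, or a change of state could masquerade as an opsin effect.

Test every bin against 100% with Bonferroni-corrected one-sample tests. Proceed if firing is reduced and remains about as low late as early. Values creeping back toward 100% signal escape, however good the average looks.

Finally, if you will score sleep after the laser stops, continue recording units then, since chloride loading and rebound are possible.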